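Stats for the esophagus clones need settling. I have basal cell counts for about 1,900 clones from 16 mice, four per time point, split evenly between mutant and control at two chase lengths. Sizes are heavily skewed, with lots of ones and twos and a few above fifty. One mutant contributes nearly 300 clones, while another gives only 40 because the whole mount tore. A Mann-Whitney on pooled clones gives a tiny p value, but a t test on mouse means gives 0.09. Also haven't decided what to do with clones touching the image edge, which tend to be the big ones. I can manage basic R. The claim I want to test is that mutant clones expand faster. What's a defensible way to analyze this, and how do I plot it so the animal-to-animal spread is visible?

Use the mouse as the replicate and test the genotype by time interaction, since faster expansion means the gap grows with chase. Drop the pooled Mann-Whitney, which treats 1,900 clones as independent animals.

- For the main analysis, calculate each mouse's mean log clone size and fit `lm(meanlog ~ genotype * time)` to the 16 values, with time as a factor. The exponentiated interaction is the ratio of fold growth, which you should report with its confidence interval.
- As a check, use glmmTMB with `size ~ genotype * time + (1|mouse)` and `family = truncated_nbinom2`. Keep both the 300-clone and 40-clone mice, provided the tear didn't selectively remove big clones.
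- Dropping edge clones biases sizes downward, so reimage them in full if you can. Otherwise, count only clones centered within an inner frame, with a margin wide enough to contain the largest. Failing that, show results both excluding them and using their minimum sizes.

Plot clones as faint jittered points on a log axis, one column per mouse, grouped by genotype and chase, with each geometric mean overlaid. Per-mouse cumulative curves show the tails well.

Compare clone density too, because losing small clones inflates the survivors' average. With four mice per group the interval may include no effect, in which case the result is suggestive and needs more mice rather than more clones.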